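A lipid analyst would naturally assume that total stored lipid is the best measure for comparing treatments of Fabry disease. In mouse kidney, however, hydroxylated forms barely respond, for unknown reasons, and including them makes different treatments look alike.

An electrophysiologist might equally trust one score for how tightly spikes follow an alternating current. Yet a neuron firing at two opposite points of the cycle can score zero, because the peaks cancel. Both summaries lose a signal by merging unlike parts.

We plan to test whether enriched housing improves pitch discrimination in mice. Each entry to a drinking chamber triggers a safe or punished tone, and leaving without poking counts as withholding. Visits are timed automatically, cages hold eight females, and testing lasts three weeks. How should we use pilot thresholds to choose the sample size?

These thresholds also pool unlike events, which can shrink a contrast. Match the parts:

- Responsive lipid corresponds to attempts to drink.
- Resistant lipid corresponds to fleeting visits, probably made without that intention.
- The spike score corresponds to sensitivity, d′, although here it is diluted and not cancelled.

Fleeting visits inflate false alarms, depress d′ and overstate thresholds, so the power calculation could rest on distorted means and variances.

First locate the brief, pokeless peak in the pilot's safe-visit durations. Fix one cutoff covering it for both tones, and drop all shorter visits. Because some rapid departures are true avoidance, report thresholds both ways and calculate the sample size from each.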